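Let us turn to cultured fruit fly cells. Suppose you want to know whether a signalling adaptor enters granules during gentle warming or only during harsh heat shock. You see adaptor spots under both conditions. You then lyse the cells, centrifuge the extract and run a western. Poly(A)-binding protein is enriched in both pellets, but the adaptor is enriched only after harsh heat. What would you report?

Remember that a protein must both assemble and survive extraction to reach that pellet. Gentle stress can create associations that fall apart in buffer, even while your marker stays put. You could mistake sturdiness for recruitment.

So, after stress, fix half your intact cells with 1% formaldehyde for an hour on ice, and quench with 0.1 M glycine. Fractionate beside the unfixed half, reverse the crosslinks, and look for enrichment over fixed, unstressed cells. This recipe rests on slim evidence from yeast, so verify that a cytosolic enzyme stays soluble in your fly extracts.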